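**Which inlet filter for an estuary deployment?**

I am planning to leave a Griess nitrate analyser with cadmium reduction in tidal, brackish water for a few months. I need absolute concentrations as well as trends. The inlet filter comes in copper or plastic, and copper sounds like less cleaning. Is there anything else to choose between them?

Yes, they differ in accuracy. Estuarine water sampled through a copper filter reads low, with a fifth to most of the signal gone. The tides still show up and clean standards can still read properly, so ordinary quality checks will reassure you wrongly. Your column's tolerance of copper spikes is no protection either.

If you are stuck with any copper piece, including a guard, run the same fresh site water through plastic, copper and plastic again, and discard the piece if it lowers readings beyond replicate scatter. Buy the plastic filter, with a plastic holder and guard.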